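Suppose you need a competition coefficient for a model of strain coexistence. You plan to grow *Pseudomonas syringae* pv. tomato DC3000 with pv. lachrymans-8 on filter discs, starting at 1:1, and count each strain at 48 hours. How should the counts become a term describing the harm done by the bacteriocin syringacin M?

Final target counts reflect growth, environmental deaths and bacteriocin suppression. In this pair, suppression appears after drying and regrowth, so undried discs would set your term near zero.

Therefore, grow discs for 16 hours, dry them off the agar for four at 32.5% humidity, and regrow on fresh plates until hour 48.

Drying also kills directly. To cancel that contribution, treat a mixture containing DC3000's bacteriocin deletion mutant identically. Provided mutant and producer rebound similarly:

Suppression = log₁₀(target count with mutant ÷ target count with producer).

Calculate this separately for dried and undried discs, and give the model both values.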